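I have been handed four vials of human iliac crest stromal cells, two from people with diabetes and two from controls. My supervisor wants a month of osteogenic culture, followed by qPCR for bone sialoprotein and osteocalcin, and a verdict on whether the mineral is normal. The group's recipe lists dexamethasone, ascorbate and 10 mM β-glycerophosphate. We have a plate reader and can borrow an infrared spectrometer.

My comparison needs equal phosphate exposure, and this recipe won't provide it. Alkaline phosphatase does most of the releasing, so each donor would set its own dose, climbing with differentiation and dropping whenever I feed. Both my genes respond to phosphate, so I could mistake that for diabetes. Using less β-glycerophosphate would only shrink the swings. I'll drop it and supply phosphate directly.

First, I'll combine roughly four parts 0.3 M dibasic sodium phosphate with one part 0.3 M monobasic, reach pH 7.4, and filter-sterilize. A 1:100 dilution into low-glucose DMEM with 10% serum adds 3 mM, making about 4 mM altogether. I won't push to 10 mM, because heavier deposits can be poorer mineral.

Then I'll add 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES, which are workable rather than optimized amounts. I'll induce at confluence on gelatin-coated plastic, make medium weekly, and feed twice a week for 28 days. Each donor also gets induced wells without extra phosphate, so I can see what phosphate does to the transcripts.

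For the verdict, neither strong markers nor a convincing infrared spectrum would rule out precipitation. I'll wash and fix using Tris-buffered saline, since PBS would contaminate the measurement. I'll scrape into 1 M hydrochloric acid, leave it for 48 hours at 37 °C, and spin it down. The plate reader can give me calcium by o-cresolphthalein complexone and phosphate by malachite green.

I'll report both amounts and moles of calcium per mole of phosphate. Near 1.63 is consistent with bone, while much lower probably means precipitate. Protein-bound ions count too, so naming the mineral phase would take X-ray diffraction.

This rests on thin evidence, and other groups' experience is mixed. I'll save medium at each change and check that phosphate really is stable across my donors.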